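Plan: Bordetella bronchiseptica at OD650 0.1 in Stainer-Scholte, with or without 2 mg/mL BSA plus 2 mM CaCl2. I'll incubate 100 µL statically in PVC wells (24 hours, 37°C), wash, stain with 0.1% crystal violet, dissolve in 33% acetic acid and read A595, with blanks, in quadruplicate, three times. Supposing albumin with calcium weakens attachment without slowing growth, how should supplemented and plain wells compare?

The supplemented wells should give a lower blank-corrected A595 than the plain wells. Crystal violet reports the material left on the PVC after washing. If both cultures grow equally well but one attaches more weakly, more of its cells will leave with the washes, and less dye will be recovered in the acetic acid.

Could the supplements retain enough stain themselves to hide that difference? Albumin adsorbs to plastic and can bind crystal violet. Each well receives 200 µg, but an adsorbed layer amounts to roughly a few tenths of a microgram per square centimetre, and the wetted area is only about one square centimetre. Nearly all the albumin therefore washes away, leaving very little to stain compared with an established biofilm. Calcium could form a little precipitate with the phosphate in the medium, but loose mineral also washes out, and uninoculated blanks of each medium account for the background that remains. Neither is a plausible way to cancel a real loss of attachment.

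Nor should the supplemented wells simply catch up by 24 hours. The albumin and calcium are present throughout, and the final wash tests how firmly the cells are held, however dense the culture above them has become.

The straightforward expectation holds. Plain wells should show a stronger violet film or ring, often most obvious near the air-liquid interface, and supplemented wells should be paler despite similar total growth. The size of the drop depends on how much attachment is weakened, so it cannot be predicted from these details. Subtract the matching blank, average the four wells for each condition, and compare conditions across the three independent experiments. The expected result is consistently less biofilm with BSA plus calcium.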